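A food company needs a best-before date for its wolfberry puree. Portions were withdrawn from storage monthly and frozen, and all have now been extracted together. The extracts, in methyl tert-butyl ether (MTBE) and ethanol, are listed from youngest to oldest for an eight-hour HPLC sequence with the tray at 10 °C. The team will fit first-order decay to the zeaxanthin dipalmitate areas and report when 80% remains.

Begin with the two waits each sample undergoes: m months in storage and t hours in the tray. If both losses compound,

ln(area) = constant − km − ct.

The desired shelf life is ln(1.25)/k. However, injecting in age order makes t approximately bm, where b is queue hours per storage month. The fitted decay constant becomes k + bc, so even perfectly stable puree appears to expire.

At 10 °C, c can be around 0.1 per hour, removing over half the final vial's signal. The ester probably crystallizes despite the MTBE, although that mechanism is inferred. Randomizing the order merely turns the loss into scatter, so c itself must be eliminated.

Hold the tray at 20 °C and rely on 0.1–0.2% butylated hydroxytoluene against oxidation. First inject the most concentrated extract hourly for eight hours, regress area on time, and calculate hourly percentage drift as 100 × slope / intercept. If the diester alone still falls, dilute or add MTBE and retest. Estimate k only once that drift is gone.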